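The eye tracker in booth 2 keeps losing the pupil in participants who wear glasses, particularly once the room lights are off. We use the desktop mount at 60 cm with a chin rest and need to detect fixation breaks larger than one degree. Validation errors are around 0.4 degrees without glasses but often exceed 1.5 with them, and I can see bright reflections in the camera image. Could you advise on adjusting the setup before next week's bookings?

The reflections are the likeliest cause, and darkness probably makes things worse because a dilated pupil is more likely to overlap the glare or the eyelid. I would change the lens angle first. Raise the arms of the glasses slightly above the ears so the lenses tip down by 5 to 10 degrees, and watch the camera image until the glare clears the pupil. If it doesn't, shift the camera or illuminator a few centimeters, or try the other eye. Clean the lenses and check that the frame doesn't cut across the eye.

Next, keep a dim, constant light on or use a mid-gray background, if the experiment allows. Let people adapt for a few minutes, then set the pupil and corneal reflection thresholds and calibrate at the task's luminance. Focus on the eye so the corneal reflection is as small as possible. If the lid still covers part of the pupil, use ellipse fitting if your tracker offers it.

To tell these apart, have a colleague in glasses look at the four screen corners with the lights on and then off. Loss when a bright spot touches the pupil means glare, while loss everywhere in the dark points to pupil size or thresholds. If tracking is stable but validation is poor at the edges, suspect lens distortion and shrink the calibration area to the central half of the screen, which is enough for monitoring fixation.

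For a one degree criterion, aim for an average error below 0.5 degrees, particularly at the center, and recalibrate whenever the glasses move. Require gaze to stay outside the window for about 50 ms, and log missing samples separately so that dropouts don't count as breaks.

Ask next week's participants to skip mascara and bring soft contact lenses or single vision glasses if they have them, since progressives often calibrate badly. Trial lenses with an antireflection coating are a useful fallback.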